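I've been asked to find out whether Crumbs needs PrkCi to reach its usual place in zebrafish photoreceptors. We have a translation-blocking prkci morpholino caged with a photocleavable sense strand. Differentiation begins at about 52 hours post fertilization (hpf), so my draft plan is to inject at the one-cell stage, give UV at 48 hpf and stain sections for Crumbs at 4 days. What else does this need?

The phenotype from this reagent depends heavily on when it is uncaged. UV at 30 hpf cuts the apical fraction of photoreceptor length by more than half, whereas UV from roughly 42 hpf onward does little or nothing by 4 days, at least anecdotally. Perhaps existing protein lasts too long, but that is a guess. With my draft schedule, I could see normal Crumbs and wrongly conclude that it doesn't need PrkCi.

So I'll move irradiation to about 30 hpf and give at least 20 minutes, since I can't count on a shorter exposure. That will cost about three quarters of the rods, so I need extra sections. Adding a prkcz morpholino would leave almost none.

The cage may leak over several days, which makes injected, unirradiated siblings the right comparison. Before scoring Crumbs, I want to see smaller apical domains, intact retinal layers and enough remaining photoreceptors.

I'll book the lamp for 30 hpf and stain neighboring sections for PrkCi. Unchanged Crumbs will count as a result only if PrkCi is depleted.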